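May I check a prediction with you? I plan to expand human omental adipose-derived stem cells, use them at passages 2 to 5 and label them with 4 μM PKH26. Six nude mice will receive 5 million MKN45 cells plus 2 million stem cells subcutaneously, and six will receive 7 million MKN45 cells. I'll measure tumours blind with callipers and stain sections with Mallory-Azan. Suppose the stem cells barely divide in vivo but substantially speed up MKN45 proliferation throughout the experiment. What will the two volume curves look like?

The main thing to weigh is that matching total cell number leaves your groups with different numbers of dividing cells. If the stem cells barely divide, the mixed inoculum starts with five sevenths of the control's cancer cells, so without any interaction its tumours would run roughly 30% smaller. That works against the effect you are looking for, but the handicap is only 1.4-fold, or about half a doubling. As a rough illustration, if the stem cells shortened the doubling time from five days to four, the mixed tumours would catch up in about ten days and be nearly twice as large by four weeks. A substantial, sustained acceleration should therefore overcome it comfortably.

Callipers also measure stroma, so some extra volume could be stem cells or the collagen they induce. Two million non-dividing cells occupy only a few cubic millimetres, which is negligible in a tumour of several hundred. Fibrosis could contribute more, but it would have to occupy about half of the mixed tumour to account for a twofold difference by itself. Your Mallory-Azan sections would readily show that.

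I would expect the curves to start close together, with the mixed group perhaps lagging slightly at first, although that may be too small to resolve with callipers. The mixed curve should then overtake the MKN45-only curve, plausibly within the first week or two, and pull increasingly ahead until large tumour size slows growth. On a logarithmic plot it would have a slightly lower starting point and a steeper slope. Because those mice received fewer cancer cells, the final volume ratio will somewhat understate the stimulation, so the growth rates are the better measure of its size.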